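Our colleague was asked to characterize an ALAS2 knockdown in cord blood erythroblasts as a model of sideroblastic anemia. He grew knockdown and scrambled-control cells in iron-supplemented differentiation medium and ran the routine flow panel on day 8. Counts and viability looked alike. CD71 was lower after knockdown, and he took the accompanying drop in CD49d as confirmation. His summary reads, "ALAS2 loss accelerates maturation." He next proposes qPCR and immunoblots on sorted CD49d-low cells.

Review: The conclusion could be backwards. When heme is scarce and iron accumulates, both markers can decrease in cells that are less mature. Although CD49d is not a classical iron-regulated protein, one disturbance can move it together with CD71. Good viability does not exclude this, and repeating the run would repeat any bias.

1. Establish the direction from morphology, which matters most. Prepare May-Grünwald-Giemsa cytospins, mask the labels, and count proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts. Rely on size and nuclear condensation, since poor hemoglobinization changes the cytoplasm's color.

2. Examine iron in cultures with and without 100 µM sodium ferrous citrate, using a labile iron probe and Prussian blue. A ring sideroblast needs at least five granules around at least one-third of the nucleus. Normal transferrin receptor mRNA would not rule out loading.

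3. Supply 1 mM 5-aminolevulinic acid during differentiation to bypass ALAS2, then repeat the staging. Increased heme, more late forms and fewer rings together support a defect caused by heme deficiency. Heme or globin alone cannot indicate stage, because the knockdown lowers them anyway.

4. Drop the CD49d sort. Collect scrambled controls on earlier days and choose a harvest whose morphology is no more advanced than the day 8 knockdown. A deficit that remains is unlikely to be due solely to delay. Both the qPCR and the immunoblots need this control.

5. For now, write, "Knockdown lowered CD71 and CD49d, which may not reflect stage when heme and iron metabolism are disturbed." Add the morphology when available and disclose any disagreement. "Accelerates" would require a time course.

Evidence for the reversal comes from one cell line, and iron is only its suspected cause. There is no correction factor, and slide scoring is imperfect too, so his own cytospins and rescue must be read together.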